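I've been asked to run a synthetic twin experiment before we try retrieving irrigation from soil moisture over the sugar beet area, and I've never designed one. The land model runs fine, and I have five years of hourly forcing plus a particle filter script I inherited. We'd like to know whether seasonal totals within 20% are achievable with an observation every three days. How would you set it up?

Create a "truth" run with realistic irrigation, say 25 mm whenever half the available water is depleted, using one year for spin-up and four for testing. Sample its surface moisture every three days and add noise of 0.04 by volume.

Give those observations to the filter, hiding the schedule. Start with 200 particles that draw irrigation as discrete events, since constant drizzle can leave soil drier and inflate totals despite excellent correlation. This varies by model, so check with one drizzle retrieval. Weight particles over windows of 16 to 24 days so initial moisture doesn't dominate.

First debug the script with daily, nearly perfect observations and known dates and hours. Then run your real case, and finally add rainfall errors and mismatched soil parameters and watering schedules, because identical twins flatter the method. Include an unirrigated truth to expose false detections.

Repeat with 20 noise seeds. I'd call it achievable if about 90% of seasonal totals fall within 20% in the mismatched case and clearly beat the prior alone.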